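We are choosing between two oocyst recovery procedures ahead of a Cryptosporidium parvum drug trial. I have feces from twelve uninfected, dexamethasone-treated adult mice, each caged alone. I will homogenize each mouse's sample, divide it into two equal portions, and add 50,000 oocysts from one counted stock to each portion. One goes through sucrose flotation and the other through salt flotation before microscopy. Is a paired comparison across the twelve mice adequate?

Yes, the paired comparison fits. Caging matters when the oocysts come from an infection in the animal, because immunosuppressed mice kept alone can shed much less often and much less heavily than mice in fours. Your oocysts are pipetted into feces from uninfected donors. There is no infection for isolation to weaken, so use the samples you have.

Mix the stock well before each addition, and randomly allocate the two portions from each donor to the two procedures. Process each pair in the same session, and code the slides so that the reader cannot tell which is which.

For each portion, scale the count by the fraction of the final suspension examined, divide by 50,000, and multiply by 100 to obtain percent recovery. Subtract one procedure's recovery from the other's for each donor. Plot the twelve differences and, if they look roughly normal, use a paired t test. The 95% interval is their mean ± 2.20 × SD/√12. Choose on both recovery and consistency. The donors' housing needs no adjustment.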